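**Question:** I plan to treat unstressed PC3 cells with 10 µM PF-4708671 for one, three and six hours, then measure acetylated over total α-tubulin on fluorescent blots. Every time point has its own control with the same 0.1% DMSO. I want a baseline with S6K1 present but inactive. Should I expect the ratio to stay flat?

**Best answer:** Solvent effects are the usual worry, but your matched controls cover them. I'd question the assumption that an inactivated protein is otherwise unchanged. A protein's properties are interdependent, so hitting one can shift several. Mutating the catalytic aspartate of the yeast lipid pump Drs2p, for instance, also slashes its yield, possibly by loosening its hold on a partner.

Your extra variable is S6K1's own phosphorylation, whose effects you could mistake for a need for catalysis. PF-4708671 raises Thr389 phosphorylation while blocking activity, unlike stress, which lowers both. Non-catalytic functions may therefore suffer. Expect your ratio to decline with time, possibly because acetylation relies on dephosphorylated S6K1. No standard size is established.

Add phospho-Thr389 and phospho-S6 blots, with their totals. The former should climb as the latter drops. For your baseline, try kinase-dead S6K1 in depleted cells beside a wild-type rescue, checking its Thr389 too.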